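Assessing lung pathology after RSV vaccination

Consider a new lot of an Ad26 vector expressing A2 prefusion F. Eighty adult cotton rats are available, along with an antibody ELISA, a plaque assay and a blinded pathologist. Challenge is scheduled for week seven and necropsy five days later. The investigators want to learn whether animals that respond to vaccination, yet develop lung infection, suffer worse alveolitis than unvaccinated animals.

Obtaining such animals takes two choices together. Vaccinate mostly at 2×10⁵ to 6×10⁵ viral particles, favoring the low end, and challenge with the standard 10⁵ pfu of RSV B Wash 18537. Barely seroconverted animals often remain susceptible to this other subgroup, but from 10⁶ particles upward, cross-protection closes the gap. An A2 challenge leaves almost no responders infected, even at ten times the inoculum, and the extra inoculum tends to raise alveolitis in controls too. Evidence for this dose window is narrow, so verify it in a pilot of the new lot.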